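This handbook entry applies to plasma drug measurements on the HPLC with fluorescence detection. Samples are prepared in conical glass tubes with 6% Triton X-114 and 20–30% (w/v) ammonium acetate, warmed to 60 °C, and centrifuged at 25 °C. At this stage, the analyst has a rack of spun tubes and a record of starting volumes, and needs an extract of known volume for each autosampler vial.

Warming separates out the surfactant, and at these salt levels it can come to rest between two aqueous layers, whichever detector follows.

1. Locate the viscous phase and count the layers, because their order depends on conditions.
2. Decant the top aqueous layer to expose the extract.
3. Slowly aspirate any bottom aqueous layer with a microsyringe seated in the cone, because pouring leaves it behind to dilute the drug and exaggerate the volume.
4. Measure the extract and add ethanol last, because solvent would mix any retained salt solution into it.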